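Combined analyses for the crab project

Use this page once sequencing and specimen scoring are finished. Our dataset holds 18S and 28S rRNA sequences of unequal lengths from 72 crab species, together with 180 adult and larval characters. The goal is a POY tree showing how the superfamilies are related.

The customary shortcut is to submit every gene fragment unaligned. That lets morphology steer the alignment and bury conflicting molecular signal, even with uniform costs.

1. Fit the sequences to secondary-structure templates, because pairing provides evidence of homology independent of crab anatomy.
2. Import secure regions as prealigned, keeping their gaps, so those sites cannot move.
3. Leave only uncertain regions unaligned, one per fragment, to keep realignment local.
4. Assign non-homologous helices to different fragments to prevent false matches.
5. Search jointly with morphology, which now faces the fixed molecular evidence.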